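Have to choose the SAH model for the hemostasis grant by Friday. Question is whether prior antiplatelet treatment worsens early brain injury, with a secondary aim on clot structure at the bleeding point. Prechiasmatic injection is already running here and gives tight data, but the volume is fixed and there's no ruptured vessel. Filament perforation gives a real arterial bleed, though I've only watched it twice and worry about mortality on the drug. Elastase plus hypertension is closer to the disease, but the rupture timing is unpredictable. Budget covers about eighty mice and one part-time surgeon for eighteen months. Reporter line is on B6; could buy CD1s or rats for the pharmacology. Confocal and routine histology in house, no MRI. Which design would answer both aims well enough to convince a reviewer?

Choose filament perforation in B6, because both aims need a vessel that platelets must seal. Elastase timing would exhaust your budget, and changing strain or species separates the pharmacology from your reporter.

1. Spend 15 mice on training and dose piloting, ideally with an experienced surgeon, confirming platelet inhibition.
2. Randomize 44 to drug or vehicle, blinded, plus six shams. Record ICP and assess neuroscore, blood load and neuronal injury at 24 hours. Prespecify one primary outcome, ranking deaths worst. This powers only large effects.
3. Use 15 reporters for confocal clot structure at about one hour, before most deaths. Collect the internal carotid from the carotid canal to beyond the bifurcation, since B6 punctures often seem to lie near its proximal bend. Check your site first in fresh training cadavers, leaving the filament in place.

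Set a pilot mortality limit, say 40%, that triggers a finer filament or earlier endpoint. Name prechiasmatic injection as your fallback for the injury aim, since it tests drug effects independent of bleed volume.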